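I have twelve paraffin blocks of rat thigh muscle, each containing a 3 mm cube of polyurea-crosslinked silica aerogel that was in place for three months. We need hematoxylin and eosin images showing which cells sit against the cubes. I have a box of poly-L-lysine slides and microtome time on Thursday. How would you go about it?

Going straight ahead would probably give you square holes that you could misread as dissolved implants. The aerogel tolerates embedding and sectioning, but easily comes away from poly-L-lysine as staining begins. Silane and Superfrost slides share that weakness.

Get egg albumin-coated glass for Thursday and collect your 5 µm sections on it. Albumin can keep the cubes' slices attached right through staining and coverslipping. It has had little testing, so run one section first, confirming that the aerogel is there both in the wax and under the coverslip, before staining the others.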